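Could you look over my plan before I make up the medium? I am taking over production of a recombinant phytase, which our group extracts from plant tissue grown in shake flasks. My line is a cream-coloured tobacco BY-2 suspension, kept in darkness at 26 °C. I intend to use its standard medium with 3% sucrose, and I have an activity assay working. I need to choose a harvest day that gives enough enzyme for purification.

Keep the 3% sucrose. Sugar becomes a concern in illuminated Physcomitrella expressing a protein from the actin5 promoter, where 1% can wipe out most of the product within three weeks. That moss can live by photosynthesis instead. Your dark-grown BY-2 cells cannot, so they need sucrose for carbon and energy.

Start three flasks in the standard medium and sample daily from day 3 into stationary phase. Multiply activity per gram of fresh cells by the culture's fresh weight, and harvest future batches on the day that total peaks.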